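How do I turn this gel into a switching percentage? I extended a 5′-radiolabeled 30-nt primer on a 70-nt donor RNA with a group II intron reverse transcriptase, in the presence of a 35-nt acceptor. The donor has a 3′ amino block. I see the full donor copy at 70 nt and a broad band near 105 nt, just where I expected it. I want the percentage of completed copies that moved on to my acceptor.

Best answer: Sequence the longer products first, because even your 105-nt cDNAs may lack acceptor. Despite the block, this enzyme can enter another donor internally or at its end. Free primer may also initiate at donor ends, giving about 100 nt.

Excise each longer region and amplify without requiring acceptor sequence. Among all its reads, find the fraction beginning with a properly primed, complete donor copy (c) and the fraction where that copy continues into acceptor (a). With region intensities I and completed, unswitched signal U, report 100 × Σ(I × a) / [U + Σ(I × c)]. This weighting is unvalidated, so cross-check against a no-acceptor lane.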